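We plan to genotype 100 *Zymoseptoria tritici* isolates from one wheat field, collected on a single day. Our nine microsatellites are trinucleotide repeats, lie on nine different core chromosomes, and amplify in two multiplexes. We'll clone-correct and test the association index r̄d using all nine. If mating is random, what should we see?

You are counting each marker as an independent locus, which can mislead when two assays read one stretch of DNA. Their alleles travel together, while the test shuffles them apart. In the *Lecanosticta acicola* panel, for example, MD11 sits within MD1 and MD6 overlaps MD10. That pushes r̄d toward apparent clonality unless one of each pair is dropped before clone correction.

Such inflation requires a physical connection, however, and each of your markers has a chromosome to itself. They cannot overlap, and they assort independently at meiosis.

Expect r̄d close to zero, possibly slightly negative, and usually well within the permuted distribution. Define genotypes from all nine markers, clone-correct as planned, and run `ia` with 999 permutations.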